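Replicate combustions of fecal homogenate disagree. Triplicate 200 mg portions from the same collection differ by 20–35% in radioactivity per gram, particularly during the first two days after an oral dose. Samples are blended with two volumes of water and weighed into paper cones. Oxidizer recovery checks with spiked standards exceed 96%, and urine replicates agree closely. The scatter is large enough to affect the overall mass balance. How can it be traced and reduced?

The likeliest cause is uneven homogenate. Early feces can contain particles of unabsorbed drug, which 200 mg portions sample poorly. Settling during weighing comes next, followed by incomplete combustion of wet samples, which spiked standards may not reveal.

Take one troublesome collection and combust six portions as it stands, then six after thorough rehomogenization, recording the order. Improvement implicates blending, while a trend with sampling order suggests settling. Also burn blank homogenate spiked at a similar activity, followed by a blank, to check combustion and carryover.

- For uneven material, process the whole collection with a rotor-stator until smooth, adding water to three or four volumes if needed. For a poorly soluble drug, 1:1 water and isopropanol helps dissolve particles, but let the solvent evaporate before combustion.
- For settling, sample while stirring, using a wide-bore tip, and weigh immediately. Increase portions to about 500 mg if the oxidizer allows.
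- For poor burns, dry the weighed cones, provided the label is nonvolatile, and add combustion aid or extend the burn.

Aim for replicates within 10% of their mean. If scatter persists, freeze-dry and mill a large portion, or extract several grams, count the extract and combust the residue.

Reassay the first two days' collections first, since they probably dominate the balance, and average all valid replicates rather than discarding high ones, which may contain real drug.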